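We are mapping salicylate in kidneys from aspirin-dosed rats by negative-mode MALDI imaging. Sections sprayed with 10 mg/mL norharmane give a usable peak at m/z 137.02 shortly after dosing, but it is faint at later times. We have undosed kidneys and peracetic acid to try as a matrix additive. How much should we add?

Ions come from matrix crystals, so an additive that changes crystallization can change signal well below the matrix's molarity. Near 5 mM, peracetic acid gives fine, even crystals and roughly doubles signal. At 1 mM it does little, while at 10 mM crystals coarsen and signal drops below plain matrix. Since one doubling erases the gain, screening steps must be smaller than twofold. Therefore, spray 0, 2, 3.5, 5 and 7 mM over replicate salicylate spots on kidney. Calculate gain = mean intensity / plain-matrix mean, and choose a reproducible gain with microscopically uniform crystals. The exact peak remains uncertain.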